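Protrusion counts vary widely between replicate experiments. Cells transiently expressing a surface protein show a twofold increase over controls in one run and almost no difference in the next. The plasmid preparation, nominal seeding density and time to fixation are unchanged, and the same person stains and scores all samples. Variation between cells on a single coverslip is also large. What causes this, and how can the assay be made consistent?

The likeliest cause is variation in expression level, since transient transfection gives a huge range between cells and shifts from run to run. Local crowding comes next, because the same seeding density can still produce different numbers of cell contacts. Fixation is third, as cool fixative or rough washing destroys thin protrusions.

To separate these, use existing images from a good and a poor run, and plot counts per cell against expression and against the fraction of free edge. If the runs agree for comparable cells, you have your explanation. If protrusions are stubby or broken throughout one run, suspect fixation.

For the next experiment, use a narrow passage range, transfect at consistent confluence and replate sparsely onto identically coated coverslips. Fix with 4% PFA at 37 °C without rinsing first, adding 0.1% glutaraldehyde if your antibody tolerates it. Score only isolated cells within a preset expression window, ideally measured by surface staining after fixation, since antibody can collapse live protrusions. Use a membrane-targeted fluorescent protein as the control.

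Code the slides, select cells without viewing their protrusions and count about 30 per condition with a fixed length cutoff. Report protrusions per length of free edge, and compare paired experiment means across at least three or four runs. If expression remains too variable, move to a sorted, inducible stable pool. If the effect stays erratic at matched expression, check your stain against the protein's own signal in the same cells, because some membrane proteins induce thin tubules that phalloidin or DiI only partly reveals.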